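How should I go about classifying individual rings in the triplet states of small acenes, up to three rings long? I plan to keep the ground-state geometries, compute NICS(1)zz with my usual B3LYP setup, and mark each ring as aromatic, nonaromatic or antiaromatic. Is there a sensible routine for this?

**Best answer:** Compute the GIAO shieldings twice, with UB3LYP and UHF, keeping geometry and basis identical, and publish both values. Keep a label when both clearly share a sign. If they disagree in sign or either is close to zero, mark it method-dependent and, budget permitting, add full π-space CASSCF as another opinion.

For vertical triplet naphthalene and anthracene, UB3LYP sits about 10–30 ppm above CASSCF despite negligible spin contamination, though that doesn't establish which is right. Strongly antiaromatic rings keep their label, while anthracene's outer rings don't. Put both jobs in your routine.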